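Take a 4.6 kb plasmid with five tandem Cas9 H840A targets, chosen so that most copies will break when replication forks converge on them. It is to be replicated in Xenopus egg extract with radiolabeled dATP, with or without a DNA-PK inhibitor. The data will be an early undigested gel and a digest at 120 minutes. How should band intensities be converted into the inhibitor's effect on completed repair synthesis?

Run a one-target plasmid beside the array, each with a nuclease-dead control, before testing the inhibitor. In this extract, five H840A targets give efficient collapse but no detectable completion, leaving nothing measurable to inhibit. One target gives inefficient collapse with detectable, highly variable synthesis, so repeat the comparison several times.

Suppose a fraction f of plasmids collapses. Each yields one linear and one circular daughter, while the others yield two circles. Early linear signal L therefore scales with f and circular signal C with 2 − f, giving f = 2L/(L + C).

Without repair, the intact share of daughters is B = 1 − f/2, adjusted for replication efficiency. Let S be the late target-spanning fragment, normalized to a fragment Cas9 cannot nick and to the nuclease-dead reaction. Repair per collapse is then (S − B)/(f/2). Overestimating f mimics repair, and S misses shifted bands or smears, so characterize any you see.

Keep the array if it clearly exceeds B and matches one target per collapse. If it repairs less, use one target or repressor-protected, enzyme-free nicks, which give control-level synthesis in this extract.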